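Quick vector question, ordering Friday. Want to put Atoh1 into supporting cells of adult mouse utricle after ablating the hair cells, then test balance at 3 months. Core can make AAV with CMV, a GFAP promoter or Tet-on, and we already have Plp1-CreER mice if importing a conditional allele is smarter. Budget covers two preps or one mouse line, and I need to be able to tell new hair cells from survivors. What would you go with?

I'd spend the two preps on GFAP-driven Atoh1 with a reporter and a matched reporter-only control, and inject your Plp1-CreER mice carrying a Cre reporter such as Ai14, if you can get one locally. GFAP favours supporting cells and should wane as they convert, which helps because sustained Atoh1 impairs maturation. CMV also hits surviving hair cells. Tet-on gives better timing but may use both preps, and a conditional allele costs months of breeding and usually stays on.

Give tamoxifen and let it clear before ablation, then count lineage-labelled, myosin VIIa-positive cells as new. Plp1-CreER misses some supporting cells and labels occasional hair cells, so measure that baseline in undamaged ears. The viral reporter alone is weaker evidence because it can fade or leak.

Deliver about 1 µl through the posterior canal, one to two weeks after ablation. AAV8 or AAV-ie is a reasonable capsid, but pilot the control in damaged adults first. That control also accounts for spontaneous regeneration.

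Expect mostly type II-like cells and partial recovery at best. Use vestibular evoked potentials if available, since central compensation can flatter rotarod scores by three months.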